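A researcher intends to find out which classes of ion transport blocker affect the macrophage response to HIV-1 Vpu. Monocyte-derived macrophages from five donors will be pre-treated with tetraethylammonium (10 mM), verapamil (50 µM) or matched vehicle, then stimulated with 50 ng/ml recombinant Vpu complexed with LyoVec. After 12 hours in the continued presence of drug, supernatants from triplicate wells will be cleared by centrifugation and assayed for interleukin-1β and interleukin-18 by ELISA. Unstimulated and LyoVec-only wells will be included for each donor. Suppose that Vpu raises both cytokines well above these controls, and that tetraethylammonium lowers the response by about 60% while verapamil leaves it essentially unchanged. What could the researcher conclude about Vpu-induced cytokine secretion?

The rise above the unstimulated and LyoVec-only wells shows a response to the Vpu preparation, and the matched vehicle provides the reference for each drug. The first question is whether tetraethylammonium could lower secretion simply by harming the cells. A 60% fall would require substantial cell loss or general suppression. At 10 mM, its salt adds only about 20 mOsm, and this is a conventional blocking concentration that cells usually tolerate for 12 hours. As a permanently charged ion, it also lacks the weak-base action that would neutralise endosomes and disturb delivery. A viability measurement would be useful confirmation, but toxicity is an unlikely main explanation.

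The second question is how precisely the drugs identify a target. Tetraethylammonium blocks a range of potassium channels, and its effect fits the established role of potassium efflux in NLRP3 activation. Verapamil at 50 µM is ample to block L-type calcium channels, but it also inhibits some potassium channels, including Kv1.3. The contrast therefore cannot be treated as a clean test of potassium against calcium, particularly as other routes of calcium entry remain available. This limits the mechanistic detail without undermining the comparison between blockers.

The researcher could conclude that Vpu-induced secretion of interleukin-1β and interleukin-18 is substantially sensitive to tetraethylammonium and insensitive to verapamil under these conditions. The likeliest reading is that tetraethylammonium-sensitive potassium channels contribute, while L-type calcium channels are not required. The result does not identify the channel, show that Vpu itself conducts the ions, or distinguish reduced cytokine production from reduced processing and release. The remaining 40% could reflect either incomplete block or another pathway.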